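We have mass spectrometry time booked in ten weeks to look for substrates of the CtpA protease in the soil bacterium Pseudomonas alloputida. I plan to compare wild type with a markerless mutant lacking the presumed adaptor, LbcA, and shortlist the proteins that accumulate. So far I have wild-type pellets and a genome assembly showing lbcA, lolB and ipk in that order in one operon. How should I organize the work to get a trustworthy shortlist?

Change the allele first: replace lbcA with aacC1, driven by its own promoter in the operon's direction, and keep it there permanently. Your markerless deletion could consume all ten weeks without yielding a strain. Even in frame, it may deprive the essential lolB and ipk genes of an internal promoter or a stable message. In P. aeruginosa, the co-oriented replacement is recoverable where the in-frame deletion and reversed cassette are not. That is a single precedent, and both promoter rescue and its extension to your species are inferences.

Spend the first month on construction. Omit any terminator after aacC1, and spare lolB's start codon and ribosome-binding site. Include gentamicin during counterselection, then check by PCR that neither vector nor intact lbcA remains.

Next, compare lolB and ipk RNA with wild type by RT-qPCR, and make a complemented strain expressing only lbcA. LolB delivers lipoproteins to the outer membrane, so a shift in its level could put false substrates on your list.

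Finally, submit independent cultures of all three strains. Shortlist proteins that rise in the mutant and fall back on complementation.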